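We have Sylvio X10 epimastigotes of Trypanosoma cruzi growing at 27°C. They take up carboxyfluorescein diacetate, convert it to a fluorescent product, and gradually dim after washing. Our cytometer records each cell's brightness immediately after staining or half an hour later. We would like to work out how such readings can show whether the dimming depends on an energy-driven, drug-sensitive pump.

In a simple model, a cell starting at brightness F₀ retains F₀ exp[−(k + b)t] after time t, where k describes pumping and b describes leakage. Blocking a fraction q of pumping replaces k with (1 − q)k. With equal loading, the treated-to-control ratio is therefore exp(qkt).

When kt is small, even complete inhibition leaves overlapping populations. Nothing guarantees that the growth temperature makes k large enough. Warming to 37°C probably raises it, and can put several times more inhibited cells beyond the control distribution. The procedure follows from these terms.

1. To favour a large k, assay at 37°C. Run 27°C in parallel to describe transport at insect temperature.
2. To make q large, titrate near 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 in RPMI, with matching vehicles.
3. To deprive the pump of energy, preincubate other cells for 60 minutes in glucose-free PBS with 40 mM azide or 1 mM iodoacetic acid. Keep them and their controls in PBS, and also compare media with and without glucose.
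4. To establish F₀, incubate one million cells with 5 µM dye and inhibitor or vehicle for 30 minutes at assay temperature. Chill an aliquot, because unequal loading would also change the ratio.
5. To fix t, centrifuge at 1,000 × g for 10 minutes, then allow 30 minutes at assay temperature in prewarmed, dye-free medium with the same transport inhibitor. Spin into cold PBS and hold on ice.
6. Using medians, calculate the inhibition index, treated/control, which estimates exp(qkt). The efflux index, loaded/remaining, estimates exp[(k + b)t]. Also report the percentage beyond each matched control's 95th percentile, less the control's percentage.

The model assumes intact cells, so verify viability for each treatment at 37°C. It cannot identify the pump. Support for warming comes from one strain and does not extend to every dye or treatment, so compare both arms before relying on it in Sylvio X10.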